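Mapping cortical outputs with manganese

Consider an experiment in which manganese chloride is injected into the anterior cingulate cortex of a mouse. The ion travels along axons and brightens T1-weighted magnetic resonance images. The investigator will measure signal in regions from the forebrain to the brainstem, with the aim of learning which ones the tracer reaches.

The customary single scan at 24 h understates regions that brighten early. In male C57BL/6J mice, the thalamic reticular nucleus and locus coeruleus enhance by 6 h and then fade, while others continue gaining. The cause is unsettled, and early signal beside the fourth ventricle may reflect leakage into cerebrospinal fluid rather than axonal delivery.

A workable schedule is to image before injection and at 30 min, 6 h and 24 h. Divide each target's normalized intensity by its 30 min value and compare the delayed scans. Retain the 6 h session unless every target is known to hold or gain.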